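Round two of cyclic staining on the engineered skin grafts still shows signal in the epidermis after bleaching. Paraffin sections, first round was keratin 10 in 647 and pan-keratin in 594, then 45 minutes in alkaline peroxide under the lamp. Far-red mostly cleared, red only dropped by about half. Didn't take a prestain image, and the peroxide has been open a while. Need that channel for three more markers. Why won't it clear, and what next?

The dye is probably the main problem. Alexa Fluor 594 is a rhodamine-type dye that resists alkaline peroxide, whereas 647 is a cyanine and bleaches readily. Abundant keratin makes the residue especially obvious. Old peroxide may contribute, but the far-red loss shows it still has activity.

Look at an unstained, identically retrieved section to replace the missing prestain image. Signal across several channels, especially in the cornified layer, suggests autofluorescence. Red alone in the living epidermis should prompt a check for a reporter in the engineered cells. If it's dark, you have leftover dye.

Try one more 45 minute bleach under the lamp using a new bottle, with 4.5% peroxide and 20 mM sodium hydroxide in PBS, then reimage at the same exposure. If red barely changes, stop, because repeated bleaching costs tissue.

For these slides, I'd move the three markers into extra rounds using 488 or 647. If red is essential, try antibody stripping with SDS and mercaptoethanol on a spare section first. Subtracting a registered post-bleach image is reasonable only for bright or non-epidermal markers.

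On fresh sections, replace 594 with Alexa Fluor 555 if your filters suit it, take a prestain image, and save pan-keratin 594 for the final round.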